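When does a silent assay say more about the preparation than about the protein? Consider matriptase, a cell-surface protease. A mutant locked in its uncleaved form ignores its partner prostasin supplied in solution, although the normal protease responds. With prostasin tethered to the membrane, the mutant signals, probably because proximity makes up for its weakness.

A purified receptor offers another example. In detergent, a particular pair of ligands can leave it unable to switch on one signalling protein, whereas in a lipid bilayer that response is present. Detergent possibly unsettles its active shapes. Both proteins pass or fail according to what surrounds them.

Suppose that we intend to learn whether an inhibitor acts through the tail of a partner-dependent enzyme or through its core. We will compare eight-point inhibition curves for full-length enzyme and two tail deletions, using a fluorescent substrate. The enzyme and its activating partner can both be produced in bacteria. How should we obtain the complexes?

The experiment requires rebuilding an assembly around an incomplete component. Whenever a protein draws stability from its surroundings, a rebuilding procedure that omits them can lose real activity. The partner may be to this enzyme what the bilayer is to the receptor, and a deletion, like uncleaved matriptase, may need help that the normal form can forgo. Prepared alone, our cores might give no rate to inhibit, and we would wrongly declare the tail essential for catalysis.

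What the analogies cannot tell us is when help must arrive. A truncated enzyme can be active if co-expressed with its partner but inactive if mixed with it later, despite binding it. Probably the partner shields a sticky surface, and only enzyme with a tail recovers from being made unshielded. Although this rests on a single example, it means that successful full-length reconstitution cannot vouch for the deletions.

Put each of the three enzymes in a dual-expression vector with the partner, tagging the end opposite the tail. Capture through that tag, gel filter, and quantify both proteins on a calibrated gel. Then equalise enzyme concentrations, add partner until the rates stop rising, and run the inhibition curves on those complexes.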